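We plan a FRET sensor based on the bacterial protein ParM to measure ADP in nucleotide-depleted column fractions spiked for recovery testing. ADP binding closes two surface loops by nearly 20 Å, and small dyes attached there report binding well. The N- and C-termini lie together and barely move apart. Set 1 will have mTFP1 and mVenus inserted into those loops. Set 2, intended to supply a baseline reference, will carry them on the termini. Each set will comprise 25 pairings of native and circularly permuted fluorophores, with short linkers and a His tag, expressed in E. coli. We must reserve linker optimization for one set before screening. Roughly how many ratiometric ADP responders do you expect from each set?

Consider what each construct must do before it can count as a responder. It has to fold, mature two fluorophores, bind ADP and change its emission ratio. The 20 Å movement helps only with the last requirement.

In Set 1, you are inserting two barrels of roughly 27 kDa each into loops that close around the nucleotide cleft. A small dye hangs from one side chain and leaves the backbone intact, so its success says little about tolerance for these insertions. With short linkers, each barrel could strain the fold or obstruct closure, and both insertions must be tolerated together. Circular permutation changes the orientation of a barrel but not its bulk. The 25 pairings therefore share one main way of failing, and are not 25 independent chances.

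In Set 2, the ParM chain remains uninterrupted, so folding and binding are much more likely to survive. The termini barely separate, which seems to rule out a signal. But FRET depends on the angle between the chromophores as well as their distance. Two barrels tethered close together can be tilted or repacked by a modest rearrangement of the protein beneath them. Short linkers help transmit that movement, and the permutants sample different starting angles. Many pairings will be silent, but I would not expect all of them to be.

Would anything else reverse this comparison? ParM polymerization could produce FRET between molecules, but it is chiefly driven by ATP, which should be scarce in your depleted fractions. Depletion also limits competition with the added ADP. The His tag and expression host are common to both sets, and incomplete fluorophore maturation should mostly reduce signal size without favoring the loop design.

My forecast is zero or one responder from Set 1 and about five from Set 2, mostly with modest ratio changes. I would reserve linker optimization for Set 2 and drop its role as an assumed inert reference. Check its hits with an ADP titration against matched buffer additions to confirm a saturable response. I am moderately confident in the ranking, but much less sure of the counts, which are expectations from the architecture.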